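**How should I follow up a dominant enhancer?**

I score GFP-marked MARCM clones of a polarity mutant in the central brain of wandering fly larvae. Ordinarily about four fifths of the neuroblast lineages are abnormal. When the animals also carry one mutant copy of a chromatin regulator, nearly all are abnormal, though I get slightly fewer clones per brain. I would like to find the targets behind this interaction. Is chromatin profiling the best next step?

**Top answer**

The drop in clone number is the clue, because it accompanies the disappearance of your normal class. Some green central brain lineages are heterozygotes whose neuroblast heritably silenced tub-GAL80. Certain chromatin mutations reduce that background even in one copy. Removing those impostors would raise apparent penetrance without making any mutant cell worse, so test the interaction before profiling.

Most importantly, genotype clones in both backgrounds. Stain for the polarity protein if your allele eliminates it, or look for loss of a GAL4-independent marker carried distal to the FRT on the GAL80 arm. Make those calls without seeing the phenotype scores, record the failures, and compare only proven mutants.

Also give each background its own unshocked control, matching insertion, diet, age and temperature. Count neuroblast clones in every lobe, including empty ones. The unshocked mean divided by the induced mean estimates the false fraction for that background. Sharing one control would conceal the very difference you need to detect.

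If proven mutants are equally affected in both backgrounds, you have no evidence of enhancement. If the difference survives, profiling becomes worthwhile.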